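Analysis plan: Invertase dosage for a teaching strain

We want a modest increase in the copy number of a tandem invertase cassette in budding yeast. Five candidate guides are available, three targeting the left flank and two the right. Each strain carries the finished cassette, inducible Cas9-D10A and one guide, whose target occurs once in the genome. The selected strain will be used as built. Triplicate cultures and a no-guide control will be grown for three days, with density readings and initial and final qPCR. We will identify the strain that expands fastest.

Copy gains arise when a replication fork breaks at a nick and restarts in the wrong repeat. When both flanks are nicked in the same cell, two strong guides can work poorly together, and a strong guide should be given a weaker partner. Here each cell has only one target being nicked, so that concern does not apply. We will divide each culture's copy gain by its generations, compare the replicate means with the control, and select the fastest guide. Its measured solo performance directly answers our question.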